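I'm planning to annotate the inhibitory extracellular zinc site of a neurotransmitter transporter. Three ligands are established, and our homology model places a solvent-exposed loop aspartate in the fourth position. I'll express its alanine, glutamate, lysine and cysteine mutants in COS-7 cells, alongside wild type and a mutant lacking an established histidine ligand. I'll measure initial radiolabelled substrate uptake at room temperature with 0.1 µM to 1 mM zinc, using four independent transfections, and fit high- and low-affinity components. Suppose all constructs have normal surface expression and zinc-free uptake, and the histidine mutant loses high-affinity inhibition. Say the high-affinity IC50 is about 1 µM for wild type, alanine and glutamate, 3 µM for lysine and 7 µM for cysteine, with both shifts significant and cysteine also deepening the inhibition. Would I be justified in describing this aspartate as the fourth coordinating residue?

Your alanine mutant carries the most weight, because it removes the carboxylate that would bind zinc. If that group were an important ligand, losing it should weaken high-affinity inhibition, yet the IC50 stays at about 1 µM. Glutamate tells you less, since it keeps a carboxylate and could be tolerated whether or not this position binds the metal.

Could your assay have missed a real loss? The histidine mutant shows that it detects damage to this site, and normal surface expression and zinc-free uptake make misfolding or poor trafficking unlikely. Fitting two components can blur small differences, but your concentrations bracket the IC50, and four transfections were enough to resolve a threefold shift. An IC50 is not a binding constant, and water or a neighboring side chain might replace the missing aspartate at little cost. That leaves coordination possible, but you would be invoking compensation for which you have no evidence.

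The lysine and cysteine shifts deserve an explanation, though neither requires the aspartate to be a ligand. Results differ between labs, however, on whether positions that behave this way contact zinc. Both mutants lose the same carboxylate as alanine, so their effects point to what you added. Lysine brings bulk and a positive charge, which could modestly hinder zinc binding from nearby. Cysteine brings a thiol that can itself bind zinc, perhaps changing the coordination geometry or the conformation that zinc stabilizes. That could give weaker but deeper inhibition. Even if the introduced cysteine does contact zinc, it would not show that the native aspartate does. Nor can your model settle this, since exposed loops are among the least reliable parts of a homology model.

So no, these results would not justify calling it the fourth coordinating residue, and I am confident of that, though less sure what the loop actually does. Annotate the three established ligands and leave the fourth unassigned. You can report that the aspartate is dispensable for high-affinity inhibition, and that substitutions at this position alter the zinc response in a way consistent with its lying near the site.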